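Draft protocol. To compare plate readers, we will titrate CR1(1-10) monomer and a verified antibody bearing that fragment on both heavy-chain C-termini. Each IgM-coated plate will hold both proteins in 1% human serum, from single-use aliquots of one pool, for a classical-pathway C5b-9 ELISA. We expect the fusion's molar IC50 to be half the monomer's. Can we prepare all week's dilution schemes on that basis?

Comments. Day-to-day serum drift is little threat, given single-use aliquots of one pool.

Adding up tethered domains can fail where they cooperate on closely grouped targets. In alternative-pathway assays this fusion gains about 6- to 12-fold, probably by engaging adjacent C3b molecules, so expectations must be pathway-specific. Your plates measure only the classical pathway, in serum too dilute for appreciable alternative-pathway activity. There this format is about additive, and your scheme stands.

1. Centre the monomer series on its usual classical IC50, and the fusion series on half that molarity.
2. Cover both plateaus, and use this layout all week.
3. Divide monomer IC50 by fusion IC50 for each plate, expecting about two on either reader.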